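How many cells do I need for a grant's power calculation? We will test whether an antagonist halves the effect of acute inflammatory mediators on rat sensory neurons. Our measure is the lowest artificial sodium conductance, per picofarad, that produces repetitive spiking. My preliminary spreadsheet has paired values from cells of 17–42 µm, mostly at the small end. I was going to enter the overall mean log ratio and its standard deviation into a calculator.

That calculation would dilute your effect and lose any cell whose threshold reaches zero. Small neurons start near their tipping point, whereas those above 30 µm typically shift several times further in absolute terms.

Plan around the larger cells. Measure thresholds at each condition's own rheobase, keep zeros, and calculate Δ = before − during. For 80% power at the 5% level, each group needs about 16 × (SD/(fΔ))² cells, with f = 0.5 for half block. Expect roughly twenty to thirty. Existing estimates are thin, so use your own larger cells' mean and SD.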